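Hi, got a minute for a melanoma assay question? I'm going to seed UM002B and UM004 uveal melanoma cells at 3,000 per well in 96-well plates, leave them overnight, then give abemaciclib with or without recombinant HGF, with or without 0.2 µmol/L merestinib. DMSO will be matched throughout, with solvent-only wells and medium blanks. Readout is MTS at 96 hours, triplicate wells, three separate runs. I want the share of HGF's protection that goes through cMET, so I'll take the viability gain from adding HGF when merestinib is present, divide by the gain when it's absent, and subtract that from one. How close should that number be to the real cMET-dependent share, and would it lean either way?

The signal starts with HGF binding cMET, its established signalling receptor, so the true share is probably near one. Merestinib at 0.2 µmol/L is well above its nanomolar potency against cMET. Serum binding could leave some signalling intact and lower the estimate, but probably only slightly.

Merestinib could also reduce viability by itself. Because each HGF gain is measured against its own matching baseline, a fixed loss subtracts out. A proportional loss does shrink the remaining gain, but only that remainder is affected. For illustration, 20% toxicity would turn a true share of 0.90 into 0.92. Serious distortion would require heavy toxicity together with substantial cMET-independent protection, which is unlikely. The wells containing abemaciclib and merestinib without HGF will show whether the signal is nearing the floor.

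Finally, MTS converts metabolism into colour, and abemaciclib-arrested cells can enlarge and give more signal per cell. Both gains are measured under abemaciclib, so a shared scaling largely cancels, and abolished protection still gives a gain near zero.

The calculated number should be close to the real cMET-dependent share, probably near one, with no substantial lean either way. This holds provided HGF's gain without merestinib is comfortably above well-to-well noise, which can occasionally push the estimate just over one.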